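Embryonic neurons scattered evenly over stripes of a guidance protein look unable to sense it, especially when neighbouring cells are repelled. Yet with fivefold more protein, the scattered population gathers on the stripes. The usual coating probably produces too little signalling to stop them migrating.

A bacterial regulator can similarly seem to bind certain DNA sites in only one strain, until stronger induction reveals some in a second strain, where less of it is probably activated. In each case, unequal sensitivity passes for an all-or-none difference.

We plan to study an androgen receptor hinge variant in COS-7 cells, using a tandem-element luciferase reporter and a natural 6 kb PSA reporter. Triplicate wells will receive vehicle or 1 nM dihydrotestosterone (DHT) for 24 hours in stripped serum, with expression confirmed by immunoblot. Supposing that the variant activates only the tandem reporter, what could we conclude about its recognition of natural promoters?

Two targets are being judged at one input, which may lie between their thresholds.

- The single DHT dose matches the usual coating or the low induction.
- The tandem reporter matches the repelled cells or the first strain.
- PSA matches the scattered cells or the second strain.

We could therefore blame the variant for a defect that it doesn't have.

Even wild-type receptor can give this result. Despite tight DHT binding, PSA can remain almost silent at 1 nM and be strongly induced at 10 nM, while tandem elements respond at both. This isn't found in every laboratory, so test wild type beside the variant on both reporters, with vehicle and 1, 3, 10, 30 and 100 nM. Normalize to receptor protein, and claim a promoter-specific defect only if the variant falls short on PSA at doses where wild type induces it.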